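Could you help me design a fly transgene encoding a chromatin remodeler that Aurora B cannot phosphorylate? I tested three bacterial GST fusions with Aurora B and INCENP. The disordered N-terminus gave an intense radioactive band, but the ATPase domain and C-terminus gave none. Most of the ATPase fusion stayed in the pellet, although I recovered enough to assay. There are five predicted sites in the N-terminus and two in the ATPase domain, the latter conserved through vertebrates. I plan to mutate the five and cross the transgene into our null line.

Patterns like yours arise because a fragment assay reports both whether sites are present and whether the preparation presents them to the kinase. Flexible regions usually present them well. A domain that misfolds in bacteria can give no signal, although a shorter piece of it labels efficiently. Your five-site mutant might therefore rescue normally while retaining the site that matters. There is little evidence on how common this is, but you can test it before making flies.

1. Mark both ATPase sites on an alignment and a structural model.
2. Cover them with a fragment of about 200 residues and a nested one of about 120, using separate pairs if they lie far apart. This is the essential step. Cut inside the domain, preferably in loops, and leave flanking residues around each site.
3. Record each construct's solubility. A clean band does not prove that it is folded.
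4. Repeat the assay with INCENP present, adding kinase-dead, GST-only and no-substrate reactions.
5. Subtract background and divide by moles of substrate. Advance the domain if any piece shows reproducible, kinase-dependent labeling.
6. Shorten negative pieces or move their ends. Drop the domain provisionally only when short, soluble versions also fail, remembering that they could lack a distant docking site.
7. Identify labeled residues by mass spectrometry or alanine substitution. Look for them in protein from flies as well, because cutting a domain can uncover normally buried residues.

Now design the transgenes around conserved sites from every positive region, however faint. If the ATPase sites qualify, mutate them separately from the N-terminal set as well as together with it. Compare alanine and glutamate versions with the wild-type transgene and the null alone. If neither version rescues, the protein may need cycles of phosphorylation, or both substitutions may have damaged its structure.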